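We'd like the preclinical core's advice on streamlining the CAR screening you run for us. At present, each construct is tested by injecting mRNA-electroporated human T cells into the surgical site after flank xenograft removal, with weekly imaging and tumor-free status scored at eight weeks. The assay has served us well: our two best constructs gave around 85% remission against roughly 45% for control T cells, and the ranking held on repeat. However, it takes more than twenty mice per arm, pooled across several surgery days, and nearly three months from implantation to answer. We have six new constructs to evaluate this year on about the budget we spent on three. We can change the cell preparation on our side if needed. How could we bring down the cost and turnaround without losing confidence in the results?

We'd make early tumor burden the primary endpoint. Distinguishing 85% from 45% remission inherently takes about twenty mice per arm. But mRNA CAR cells act around days two to eight, and control regressions tend to start afterward, so early imaging should need fewer.

Check that your existing week-one images reproduce your ranking. Then pilot a proven construct, imaging after surgery and every two days through day eight, and fix the analysis window. Compare change in log flux against same-donor mock cells. Each arm needs about 16(σ/Δ)² + 1 mice, where σ is that change's standard deviation and Δ the difference sought, so nine if Δ is 1.5σ.

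Rank all six by expression duration and killing at low effector ratios across three donors. Test the leaders with shared mock, irrelevant-CAR and vehicle arms and a postoperative signal cutoff. Follow only the best two and controls to eight weeks.

On your side, consider five-day expansion if you don't already expand, since unexpanded cells can clear most remnants without a CAR. If background remains troublesome, prescreen donors, lower the dose, or knock out TRAC, then bank one batch.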